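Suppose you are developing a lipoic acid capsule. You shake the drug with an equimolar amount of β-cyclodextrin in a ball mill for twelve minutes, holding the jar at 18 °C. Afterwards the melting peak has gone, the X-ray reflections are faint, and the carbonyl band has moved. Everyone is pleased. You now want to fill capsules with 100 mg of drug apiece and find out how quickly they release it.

Before you fill anything, find out how much lipoic acid survived. Ball impacts create heat and shear despite the cooling, and degraded powder can give all three of those signals. You might lose over a third, though the evidence is narrow, so check your batch. Extract several portions for HPLC, with unmilled mixture as your extraction control. Divide intact drug mass by powder mass, then divide 100 mg by that fraction to get your fill weight. Otherwise, missing drug will look like poor release. If much has gone, try spray-drying or freeze-drying.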